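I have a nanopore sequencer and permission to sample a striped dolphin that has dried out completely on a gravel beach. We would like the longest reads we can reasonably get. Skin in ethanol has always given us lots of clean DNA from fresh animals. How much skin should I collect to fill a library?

Take some skin in ethanol, but make frozen muscle your priority. Reads cannot be longer than the molecules you load, and collecting more skin will not lengthen them. In mummified dolphins, skin generally wins on yield and purity, yet muscle can be less fragmented, probably because it was shielded from the elements.

Cut well into the back, below and behind the dorsal fin. Put the muscle in a plain bag, skip the ethanol, and freeze it at −20 °C. Be generous, because yields swing widely and you may need several extractions. Allow about 1.5 hours to digest muscle and overnight for skin.

Size both extracts by electrophoresis before using a flow cell, since concentration will not tell you which is longer. The evidence here is slim and not every lab sees the same pattern, so trust that comparison. Then sequence a little and map it to a dolphin reference, as your longest molecules could be bacterial.

Keep your expectations modest. Even the better extract may fall short of long-read requirements, leaving short reads as the practical choice.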